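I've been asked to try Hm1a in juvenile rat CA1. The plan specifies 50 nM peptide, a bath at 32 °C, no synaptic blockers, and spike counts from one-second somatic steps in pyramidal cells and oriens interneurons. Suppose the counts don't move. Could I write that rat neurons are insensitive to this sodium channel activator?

I would be making a claim about a whole pathway after prodding only its last stage. Anything that changes the gain further up can escape such a test. My pipette probably sidesteps dendritic amplification, so I could mistake a limitation of the assay for a species difference.

In wild-type mice, step counts can stay flat while synaptically evoked spike probability rises in both cell types, with inhibition intact. I can only suspect the same in rats, but that is enough to withhold the word "insensitive".

To find out, I'll hold cells near −60 mV and set Schaffer collateral shocks to evoke four to six spikes in ten trials at 1 Hz. I'll then repeat at the same strength in Hm1a, with separate time-matched vehicle cells. If rats resemble mice, spike probability should rise beyond vehicle drift in pyramidal cells as well as interneurons.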